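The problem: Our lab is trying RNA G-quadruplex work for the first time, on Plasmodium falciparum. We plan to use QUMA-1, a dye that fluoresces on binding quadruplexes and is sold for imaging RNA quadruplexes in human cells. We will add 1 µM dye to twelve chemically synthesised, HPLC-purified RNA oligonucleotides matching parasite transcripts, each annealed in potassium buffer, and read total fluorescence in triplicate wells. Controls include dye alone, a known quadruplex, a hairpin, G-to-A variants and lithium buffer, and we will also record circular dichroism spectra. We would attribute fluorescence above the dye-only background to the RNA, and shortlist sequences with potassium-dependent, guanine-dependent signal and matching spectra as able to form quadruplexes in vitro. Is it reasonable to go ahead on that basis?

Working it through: What could make a well glow without the RNA being able to form a quadruplex? The dye was sold for human cells, but these wells hold only synthetic RNA and buffer. There is no parasite DNA, haem or protein to interfere, and a fold does not depend on which organism supplied the sequence. That concern goes.

QUMA-1 is, as far as I know, a cationic aromatic molecule, so it could stick to ordinary RNA and brighten somewhat. The hairpin and G-to-A variants would expose that. Replacing guanines might also destroy an ordinary stem and so mimic guanine dependence, but such a stem should not strongly prefer potassium to lithium. Residues from synthesis are unlikely after HPLC and would hardly reproduce both dependencies along with the spectrum.

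A dye that binds a quadruplex must also stabilise it, so it could pull a marginal sequence into the fold that it reports. That would matter if we were measuring the folded fraction or claiming that the structure exists in parasites. We are only claiming an ability to form in vitro, and circular dichroism of the RNA gives evidence that does not rely on the dye. Association between strands would likewise still fall within that claim.

The controls have their own properties. Lithium supports quadruplexes poorly, but very stable RNA ones can persist in it, so we might miss a real candidate. That would shorten the list without putting false entries on it. An A-form helix can resemble a parallel quadruplex near 260 nm, but we have a hairpin and a known quadruplex for comparison, and the spectrum never has to decide alone.

Finally, total fluorescence cannot tell me which molecule the dye has bound, but each well contains just one purified RNA, so there is no serious rival source above background. I cannot find a plausible artefact that passes all these criteria together, and I am quite confident in the design. We should go ahead as planned and describe the shortlist exactly as proposed.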